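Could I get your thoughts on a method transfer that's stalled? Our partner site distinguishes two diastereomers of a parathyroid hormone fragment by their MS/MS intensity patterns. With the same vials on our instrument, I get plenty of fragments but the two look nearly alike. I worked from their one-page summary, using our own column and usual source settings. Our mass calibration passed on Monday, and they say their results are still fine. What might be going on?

My best bets are too much collision energy or a different precursor charge. Diastereomers differ most under gentle activation, and extensive fragmentation washes that out. Nominal energies transfer poorly between instruments, and mass calibration won't reveal this.

Confirm which charge they isolate, since your source settings may favour another. In a long peptide, one charge state can fragment richly yet hide a difference that the next one shows. Match their activation type too, since trap CID and beam-type fragmentation give different patterns. Your column could also be merging the isomers if the samples are mixtures, or your source could be fragmenting them early.

Ask for their raw files, full method and diagnostic ion ratios. Then infuse each pure isomer with gentle source settings, isolating their charge state and stepping the energy to match their precursor survival. Compare those ratios over five replicates, because whole spectra can look alike even when the method works. If nothing separates, try neighbouring charge states, higher first, then their column and gradient.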